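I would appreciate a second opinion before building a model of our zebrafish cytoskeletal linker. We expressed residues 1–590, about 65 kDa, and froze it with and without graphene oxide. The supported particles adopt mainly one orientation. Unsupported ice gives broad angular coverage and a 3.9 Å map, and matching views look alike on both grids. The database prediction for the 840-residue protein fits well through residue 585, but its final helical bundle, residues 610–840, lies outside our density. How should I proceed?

Go ahead and build into the unsupported-ice map. Searching for an intact minority through repeated 2D classification makes sense when a region appears on graphene oxide yet disappears in unsupported ice. Your construct ends at residue 590, so the bundle was never in the sample, and no particle can contain it.

Trim the prediction to the expressed residues, fit it, refine it and validate geometry and map agreement as usual. Confirm directional resolution during validation. With broad coverage already available, you have no reason to sacrifice signal by tilting.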